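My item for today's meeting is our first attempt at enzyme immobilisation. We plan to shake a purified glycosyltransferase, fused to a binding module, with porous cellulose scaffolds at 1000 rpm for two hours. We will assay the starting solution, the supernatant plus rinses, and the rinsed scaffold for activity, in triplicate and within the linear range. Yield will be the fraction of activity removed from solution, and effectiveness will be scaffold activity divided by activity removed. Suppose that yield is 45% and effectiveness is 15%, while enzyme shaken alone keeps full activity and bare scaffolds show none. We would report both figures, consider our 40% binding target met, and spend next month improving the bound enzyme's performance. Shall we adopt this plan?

It helps to follow 100 units through your experiment. You recover 55 in the liquid and see about 7 on the scaffold, leaving 38 unaccounted for. Your plan treats those as bound enzyme working poorly, but the assays would look the same if that enzyme had been inactivated without ever binding.

Poor performance after binding is certainly plausible. A small substrate takes minutes to diffuse half a millimetre, so enzyme deep in the pores could be starved. Assay saturation and scaffold background are not plausible, given your linear range and blank scaffolds, and loosely held active enzyme is counted in the rinses.

Shaking damage seems excluded by the enzyme shaken alone, but that tube lacks the moving solid. Two hours at 1000 rpm is 120,000 cycles in which a scaffold can strike the wall, rub against it and churn air into the liquid. Protein films that would sit harmlessly at an interface can then be repeatedly scraped off and replaced. A loss of only 0.4% per minute would remove about 38% in that time. Neither control contains both enzyme and scaffold, so neither tests this.

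At one extreme, then, 45% is bound and works at 15% effectiveness. At the other, about 7% is bound and works perfectly, while the rest of the missing enzyme is dead in the liquid. I cannot tell which is nearer the truth, but just over five points of such loss would put you below your target. It could also send you into a month of improving the bound enzyme when the real problem is the loading step.

I am confident these figures alone cannot establish 40% binding, so adopt the plan with one addition. Strip the rinsed scaffolds in hot SDS buffer and quantify the enzyme on a gel beside the starting solution and the uncentrifuged supernatant plus rinses. If at least 40% of the protein is on the scaffold, proceed with next month's work; otherwise, spend it on gentler loading. Until then, report the 45% as activity lost from solution.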